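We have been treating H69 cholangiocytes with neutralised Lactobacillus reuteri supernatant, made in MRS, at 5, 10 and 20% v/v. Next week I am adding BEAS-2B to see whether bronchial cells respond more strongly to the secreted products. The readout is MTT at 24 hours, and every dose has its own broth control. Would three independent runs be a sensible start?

Yes, but change the doses first. Expect plain MRS to halve the BEAS-2B signal near 3%, roughly a tenth of what H69 requires. Broth would probably dominate all your bronchial wells, and matched controls cannot recover an effect from cells already that damaged.

Run pH-matched broth and supernatant on both lines in twofold steps from 4% to 0.0625%. Keep only doses where broth leaves both at about 90% of untreated signal or better, and compare supernatant-to-broth viability ratios there. The 3% estimate rests on limited evidence, so let your own curves decide.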